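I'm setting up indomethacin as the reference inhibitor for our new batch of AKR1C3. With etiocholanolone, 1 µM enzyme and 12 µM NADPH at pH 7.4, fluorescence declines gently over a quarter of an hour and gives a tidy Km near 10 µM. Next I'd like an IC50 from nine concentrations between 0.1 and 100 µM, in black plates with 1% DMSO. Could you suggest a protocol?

Reusing that readout could give you activities below zero or far above 100%, despite the tidy Km. Indomethacin dims NADPH and flattens an already weak slope until blanks can outpace reactions. Recalibrating for the dimming cannot rescue a negative net rate, so switch to measuring the steroid product by GC-MS.

Prepare your mixtures in triplicate, with DMSO controls and enzyme-free indomethacin blanks. Warm for three minutes at 37 °C and add 7 µM etiocholanolone. Stop with 200 µL cold acetonitrile at about 1000 seconds, having checked linearity in a pilot.

Add methyltestosterone as internal standard, spin, dilute the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether. Dry, then derivatise in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) for 30 minutes at 75 °C.

Resolve 5β-androstane-3α,17β-diol from the closely eluting substrate on a nonpolar column. Calibrate area ratios against authentic diol with 1/x weighting, requiring signal-to-noise of at least 10 and product-free blanks. Finally, fit diol as a percentage of the DMSO control to 100/[1 + ([I]/IC50)^h], allowing the slope factor h to float.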